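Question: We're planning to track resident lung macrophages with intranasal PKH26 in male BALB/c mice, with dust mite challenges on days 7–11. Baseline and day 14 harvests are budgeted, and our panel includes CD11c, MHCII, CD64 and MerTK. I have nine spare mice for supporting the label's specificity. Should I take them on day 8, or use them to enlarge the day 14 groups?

Best answer: Your existing harvests leave the whole active phase unobserved. Cells turn over and signals clear, so a short-lived effect may leave nothing for even a large final group to detect. In vaccinated monkeys, for example, negative tissue tests months after viral challenge can overstate protection, probably because an infection took hold and was suppressed in the meantime.

Your counterpart to that hidden infection is dye in dendritic cells. In this model they can turn positive temporarily during allergen challenge, perhaps from swallowing labeled cells. Baseline, saline and endpoint samples may all look reassuring, as do monocytes and granulocytes, so more endpoint mice could just strengthen a false impression.

Choose day 8. Use four labeled allergen mice, four labeled saline mice and one undyed allergen mouse for thresholds. Separate dendritic cells from macrophages with CD64 and MerTK before opening the dye channel. Expect label in the interstitial macrophage gate too, and quantify it at baseline. If dendritic cells are positive, see whether your findings withstand stricter gating. If they're negative, one day is inconclusive, so try to add day 11 or 12.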